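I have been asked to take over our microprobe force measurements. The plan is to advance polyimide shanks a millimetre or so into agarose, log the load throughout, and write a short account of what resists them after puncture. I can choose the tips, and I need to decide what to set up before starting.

First I'll pick a sharp, thin tip, which cuts a straight crack at nearly level force. Blunt ends open cones and take up to roughly tenfold more force with less shaft buried, so buried length alone would mislead me. Friction can still matter, and labs get different results, so I'll record withdrawals and film DiI-stained cracks here, keeping footage only when forces match undyed runs. A strong pull, or climbing force without cones, means I try lubricant and film again. If I see cones, I'll sharpen or thin the tip.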